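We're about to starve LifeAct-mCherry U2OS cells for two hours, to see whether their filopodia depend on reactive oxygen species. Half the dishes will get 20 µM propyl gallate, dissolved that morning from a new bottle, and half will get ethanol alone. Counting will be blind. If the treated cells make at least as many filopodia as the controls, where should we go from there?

Most people would blame a stale antioxidant, but your fresh stock makes that unlikely. Think instead about using one broad reagent against several interconvertible species. It can work perfectly well as chemistry and still enrich the one that the cell listens to.

Here, propyl gallate probably behaves as a superoxide dismutase, changing superoxide outside the cells into H₂O₂, which enters and promotes filopodia. At your dose it does raise counts in starved U2OS cells, so expect the outcome you describe. Calling it independence from oxidants would be a mistake.

Go next to 60 µg/mL catalase in the starvation medium, which removes extracellular H₂O₂ and strongly inhibits this response. In parallel, give fed cells 0.2 mM H₂O₂ for two hours to reproduce it. Then repeat propyl gallate on fed cells and on starved cells with and without catalase, keeping ethanol equal. An increase that vanishes with the enzyme counts in favour of your hypothesis.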